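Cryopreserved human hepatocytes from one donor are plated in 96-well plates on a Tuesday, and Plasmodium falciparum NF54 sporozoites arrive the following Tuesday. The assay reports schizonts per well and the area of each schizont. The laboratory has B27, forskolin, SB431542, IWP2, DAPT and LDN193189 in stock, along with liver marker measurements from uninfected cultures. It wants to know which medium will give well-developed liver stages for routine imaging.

A schizont count reflects how many sporozoites enter cells and survive. Area reflects how much each survivor grows. Both depend on host conditions that liver markers do not fully report, so the medium must be judged on the parasite.

Let Y be the logarithm of the chosen parasite measurement. An additive's individual effect is d = Y(additive) − Y(base). For a mixture, we can then write:

Y(mixture) = Y(base) + sum of individual effects + I.

The interaction I arises because the compounds act on connected pathways in the same cell. Neither host markers nor single-additive wells reveal it, and it can cancel every gain. The five-compound cocktail behaves this way. Three ingredients help alone, yet together the five probably give fewer, smaller schizonts than the base. The mechanism is unknown, the evidence is mostly from day five in one strain, and smaller mixtures are untested.

A mixture must therefore be measured directly and kept only if Y(mixture) exceeds both Y(base) and Y(best single ingredient). The procedure follows from this.

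1. Use serum-free Williams' E with B27 as the base, since it delays the loss of permissiveness by about a week.

2. Add compounds separately. Choose 0.5 µM IWP2 for size and maturation, 10 µM SB431542 for counts and MSP1, or 5 µM DAPT for counts and size.

3. Place any mixture beside the base and single additives, sharing donor and sporozoite batch so that only the medium differs.

4. Dose from Wednesday, renew daily, and resume after the three-hour inoculation. Returning to conventional serum medium removes IWP2's benefit.

5. Image five and seven days after infection, because sizes have not separated by day three. Record counts, HSP70 area, DAPI, MSP1 and host nuclei separately.

6. Size about 100 schizonts per well, and apply the rule to medians across three or more independent experiments.

7. Test Wnt dependence with 3 µM CHIR99021, expecting smaller day-five schizonts at unchanged counts. This does not exclude direct drug effects on the parasite.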